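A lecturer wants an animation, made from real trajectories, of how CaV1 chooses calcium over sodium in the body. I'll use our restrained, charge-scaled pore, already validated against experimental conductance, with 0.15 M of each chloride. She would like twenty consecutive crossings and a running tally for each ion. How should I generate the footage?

Unrealistic ion flow isn't my worry, given the conductance validation. The awkward part is needing many slow events, which invites forcing them. Forcing is not the same as fast-forwarding, because added energy can open routes that ordinarily go almost unused.

For this pore, that would mean turning up the voltage and letting Na⁺ through, probably past a less effective Ca²⁺ block. At 200 mV my tally would finish near ten each, and the class would watch a calcium channel failing to choose calcium.

The simulated preference, a few dozen to one at 100 mV, doesn't survive doubling the voltage. I'll therefore set the field so that its product with the scaling factor and box height is 100 mV. At about four Ca²⁺ crossings per microsecond, I need roughly five microseconds, and can speed up the playback instead. The clip may contain no Na⁺ crossing at all, so the caption will give the voltage and explain that twenty events cannot fix the ratio.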